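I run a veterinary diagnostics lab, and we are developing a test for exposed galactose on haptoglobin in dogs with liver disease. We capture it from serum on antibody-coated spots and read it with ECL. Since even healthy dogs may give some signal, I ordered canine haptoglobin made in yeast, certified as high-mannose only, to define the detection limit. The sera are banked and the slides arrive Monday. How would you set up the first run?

The usual approach is to treat a glycoform without the lectin's textbook ligand as a blank, but that assumes a specificity the lectin may not have. ECL, GSL-1 and EEL can all bind yeast protein showing only high-mannose glycans, and ECL can give more signal with it than with galactosylated protein. Your detection limit could end up above the dogs you want to detect. Labs disagree about this effect, so spend Monday checking a dilution series of your yeast protein against buffer-only spots.

Build the working blank from dog haptoglobin itself. Digest aliquots with β1-4-galactosidase, keep mock-digested partners, and confirm galactose removal independently. Use an antibody probe to match capture, and work where signal rises with input. Set the limit at the mean plus three standard deviations of replicate digested wells, investigating first if they sit well above buffer.

Call a dog positive only if its signal exceeds that limit and drops after digestion. Also probe each sample with microvirin. Where it detects high-mannose glycans, ECL binding alone cannot establish galactose.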